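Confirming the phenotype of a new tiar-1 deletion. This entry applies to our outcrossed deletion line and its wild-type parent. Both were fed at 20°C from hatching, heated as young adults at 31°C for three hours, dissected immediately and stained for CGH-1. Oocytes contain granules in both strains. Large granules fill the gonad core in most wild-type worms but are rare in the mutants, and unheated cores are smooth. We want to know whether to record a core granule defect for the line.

1. Read the growth record first. Rearing at 24°C nearly eliminates large heat-induced core granules while oocytes still respond, so it can imitate this phenotype. These animals grew at 20°C throughout, which rules that cause out.
2. Score the existing slides as usual. The heated parent responded and the unheated animals did not, so there is no reason to regrow anything.
3. Compare the fraction of animals with large core granules between strains, and record the defect. Smooth cores beside responding oocytes are what losing tiar-1 should produce.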